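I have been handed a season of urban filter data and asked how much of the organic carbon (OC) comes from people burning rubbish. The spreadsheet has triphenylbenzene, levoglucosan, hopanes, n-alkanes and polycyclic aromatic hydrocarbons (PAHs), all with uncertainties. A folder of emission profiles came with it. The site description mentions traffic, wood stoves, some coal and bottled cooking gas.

Which sources does my chemical mass balance need? Gas probably supplies very little OC, and nothing traces it uniquely. But I am fitting PAHs too, and gas can supply plenty of those. If rubbish inherits one, it needs extra OC of roughly S_gas × F_gas/F_rubbish, where S is source OC and F is that PAH's ratio to OC. That could dwarf what I removed.

Would triphenylbezene stop it? It is just one weighted residual among many PAHs and alkanes, so the solver can afford to overshoot it. My estimate could grow by something like half with R² and χ² almost unchanged. Unapportioned OC could even fall, which I might mistake for progress.

So gas goes in my base run, using natural gas if I lack an LPG profile. That "half" is thinly supported, so I will rerun without gas, change nothing else, and compare every source and the triphenylbenzene residual. I will also check which species drive rubbish in the modified pseudo-inverse normalized matrix, vary the rubbish and biomass profiles separately, and report the spread beside my base estimate.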